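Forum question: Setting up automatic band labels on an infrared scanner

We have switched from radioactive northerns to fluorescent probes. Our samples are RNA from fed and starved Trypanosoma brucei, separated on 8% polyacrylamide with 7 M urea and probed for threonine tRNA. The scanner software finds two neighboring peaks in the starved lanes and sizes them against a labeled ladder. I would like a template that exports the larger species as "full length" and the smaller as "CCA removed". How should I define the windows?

Best answer: That template would swap your labels and report the intact share as trimmed. On this gel, CCA-less threonine tRNA from starved T. brucei migrates above the intact molecule, although it has three fewer nucleotides. Changing the detector does not change that order, and ladder sizing cannot identify these peaks.

Define the windows with a 3′-end test. Deacylate some starved RNA, treat half with CCA-adding enzyme, CTP and ATP, and scan both halves in adjacent lanes. Expect the upper peak to collapse into the lower. Once it does, save the upper window as "CCA removed".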